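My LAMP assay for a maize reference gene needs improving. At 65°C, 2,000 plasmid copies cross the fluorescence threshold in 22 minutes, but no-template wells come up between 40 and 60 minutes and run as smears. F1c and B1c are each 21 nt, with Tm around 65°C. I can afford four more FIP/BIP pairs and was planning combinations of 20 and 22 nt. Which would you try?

I would spend all four on much shorter stems. Your smears suggest primer-derived products, and a one-base change explores too little. F1c and B1c tolerate surprisingly low calculated Tm values, probably because they pair intramolecularly.

Cut both back from the 5′ end, preserving F2, B2 and your outer and loop primers.

| Pair | Length of each stem | Approximate stem-only Tm |
|---|---|---|
| A | 17 nt | 57°C |
| B | 15-16 nt | 52°C |
| C | 14 nt | 47°C |
| D | 12 nt | 40°C |

Use a nearest-neighbor calculator, give AT-rich stems a little more length, and inspect the complete oligos carefully for dimers.

Run every pair for 90 minutes with replicate positives and no-template wells. Sort them by their worst control into essentially flat, faint at the endpoint, rising after 45 minutes, or rising sooner. Pick the fastest within the cleanest category, even if a slightly longer pair beats it on time. Should none be clean, move the target site.

These lengths are starting points, and a better detection limit isn't guaranteed. Check your choice with about 20 negatives and a dilution series in your real sample matrix.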